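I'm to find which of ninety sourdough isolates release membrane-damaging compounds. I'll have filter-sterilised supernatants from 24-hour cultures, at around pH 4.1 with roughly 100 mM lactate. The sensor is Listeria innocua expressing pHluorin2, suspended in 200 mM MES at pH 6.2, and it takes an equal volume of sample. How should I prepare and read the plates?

Stray producer cells scattering light would be the obvious concern, but filtration removes them.

What bothers me more is that so much of each well will be unpurified sample. A detector characterised in clean liquid may behave differently amid everything a sample brings along. Glutathione assays on blood can read low after solvent extraction, probably because dissolved solvent follows the extract and slows the detecting enzyme.

My equivalent is fermentation acid reaching the sensor, and I could discard real producers because of it. I can't assume that the error runs only one way, though. Acidic, lactate-rich supernatant is known to be able to dim pHluorin2 and flatten both excitation peaks, even against this much MES. The mechanism isn't established, and the resulting 400/480 ratio can invent damage or conceal it.

So I'll bring each supernatant to pH 6.2 with NaOH before mixing, and include sterile medium and 10 µg/mL nisin controls. After 30 minutes I'll excite at 400, 440 and 480 nm, collecting at 520 nm. Every well, negatives included, must read lower at 440 than the average of its other two values. Any that doesn't gets a pH check and a repeat.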